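A mass spectrometrist might expect a chemical label that leaves phosphates untouched to leave their capture untouched too. However, phosphorylated peptides bearing tandem mass tags can slip through enrichment columns that retain unlabelled ones. Purity and sample ratios still look normal, concealing the loss.

An electrophysiologist can be similarly misled. Joining a fluorescent protein directly to a light-driven ion pump can abolish its current, perhaps by obstruction or poor surface delivery, so a working pump seems dead. In each case, the label's behaviour is credited to its carrier.

**Worked case**

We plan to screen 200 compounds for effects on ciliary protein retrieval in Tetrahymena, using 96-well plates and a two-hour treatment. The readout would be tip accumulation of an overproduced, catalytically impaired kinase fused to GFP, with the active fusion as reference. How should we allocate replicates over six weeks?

Every measurement rests on a single labelled construct. Added bulk or stickiness can change what a molecule binds, and replication reproduces that change faithfully. GFP is the label here, and the reference strain offers the same false comfort as normal sample ratios. Unlike the lost peptides and current, this error adds signal: an impaired kinase can accumulate at tips with GFP but not mCherry, possibly through GFP self-association. Hits might then merely disperse an artifact.

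Allocate the first weeks to a tag swap, since mutant-specific artifacts escape tagged wild-type controls, expression matching and replicate clones. Rebuild both kinases with unrelated, monomeric mCherry, retaining promoter, linker and position, and confirm wild-type activity. At similar expression, compare background-subtracted tip-to-shaft ratios for all four. Screen only if the mutant's excess persists under both tags, using this pilot's variation to set replicate numbers.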